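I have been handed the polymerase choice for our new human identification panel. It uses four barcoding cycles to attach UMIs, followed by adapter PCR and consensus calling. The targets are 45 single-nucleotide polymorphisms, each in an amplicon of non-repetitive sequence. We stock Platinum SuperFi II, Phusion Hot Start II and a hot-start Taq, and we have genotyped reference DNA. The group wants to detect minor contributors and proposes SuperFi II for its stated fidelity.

My first question is which error could imitate a minor contributor. With short tandem repeats it would be stutter, and a fidelity rating would tell me little. Two proofreading enzymes with binding domains can differ about twofold in slippage products, and a gap created during barcoding persists through consensus. For such a panel I would have to compare enzymes directly.

These amplicons contain no repeats, though, so a slipped strand has no neighbouring repeat unit to pair with. Our false alleles will mainly be base substitutions, which fidelity does predict. Phusion's advantage on repeats gives me no reason to prefer it here. The group's reasoning holds, and I will use SuperFi II. Taq is the poor choice, because it lacks proofreading and an early miscopied base can take over a UMI family.

What remains is ordinary validation. I will run the reference DNA, confirm that all 45 targets are covered, and build consensuses from families with at least three reads. At homozygous sites I will divide wrong-base consensus reads by all consensus reads, then place the calling limits above that background.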